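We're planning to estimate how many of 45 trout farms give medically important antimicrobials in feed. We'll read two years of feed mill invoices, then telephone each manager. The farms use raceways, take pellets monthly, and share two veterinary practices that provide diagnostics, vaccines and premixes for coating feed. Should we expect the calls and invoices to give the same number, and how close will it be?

They may well give the same number, but first ask whether a single kind of treatment could slip past both. Repeated answers add little when their errors are linked. In protein evolution, every selected clone may carry one mutation, which looks like overwhelming evidence of benefit. Yet all may simply have inherited it from a variant already common before selection, possibly because of a cloning bottleneck.

For you, the link would be premix bought from the vet and coated onto plain pellets. The invoice shows unmedicated feed, and the manager may not think of a short course as medicated feed either. You would count too few farms and believe the count verified.

I can only suspect this for trout. On dairy farms, invoices and interviews can match exactly while missing something like half the users, a loose figure that you shouldn't transfer. Call your number a lower bound, and ask managers directly what they added to pellets during outbreaks. Then get prescriptions and sales from both practices, and follow each prescription to a mill delivery, a direct sale or no purchase. Add any farm whose purchase appears only in those files.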